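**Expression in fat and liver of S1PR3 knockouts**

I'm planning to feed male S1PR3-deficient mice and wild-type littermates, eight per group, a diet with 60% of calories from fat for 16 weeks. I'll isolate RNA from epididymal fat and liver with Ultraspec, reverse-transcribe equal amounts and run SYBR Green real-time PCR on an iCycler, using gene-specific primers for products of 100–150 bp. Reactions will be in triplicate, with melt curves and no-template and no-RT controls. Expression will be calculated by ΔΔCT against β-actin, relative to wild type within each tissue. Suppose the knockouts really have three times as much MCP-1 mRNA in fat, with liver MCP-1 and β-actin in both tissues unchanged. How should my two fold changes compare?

Because you compare knockout with wild type within each tissue, differences between fat and liver in RNA yield, baseline MCP-1 or β-actin abundance drop out. The usual concern would be that β-actin shifts with obesity or macrophage infiltration, but you have stipulated that it is unchanged. That leaves two things that could distort the measurement.

The first is amplification efficiency, since ΔΔCT assumes a doubling every cycle. If the MCP-1 assay ran at 90% efficiency, a true threefold difference would shift the threshold by about 1.7 cycles and be reported as roughly 3.3-fold. An unchanged transcript would still read as one. With short products and clean melt curves, this should be a small error, and a cDNA dilution series will confirm it.

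The second is lipid, because both epididymal fat and fatty liver can give dirty extracts after 16 weeks on this diet. To mislead you, carryover would have to affect MCP-1 differently from β-actin and do so differently between genotypes. Erasing the fat result would take a systematic error of about 1.6 cycles, which is unlikely with properly phase-separated RNA. Your no-RT and no-template controls also cover the background that might matter if liver MCP-1 is low.

You should therefore see a fold change of about 3 in fat and about 1 in liver, corresponding to ΔΔCT values near −1.6 and 0. The fat value will be roughly three times the liver value, and your design is suitable for showing that. Each number describes the genotype effect within its own tissue, so the comparison does not tell you which tissue contains more MCP-1 mRNA.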